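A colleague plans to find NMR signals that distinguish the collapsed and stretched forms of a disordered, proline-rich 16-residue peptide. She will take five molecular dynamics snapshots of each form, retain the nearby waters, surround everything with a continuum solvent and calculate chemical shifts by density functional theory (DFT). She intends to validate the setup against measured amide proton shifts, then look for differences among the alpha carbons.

Take the waters out of the screening calculations. With five snapshots per form, they remove most of the already weak separation in peptides like this. They also improve amide proton agreement, so the proposed validation would favor the model that discriminates less well.

She should begin with UCBShift-X, SPARTA+ or PPM, empirical predictors that separate such states better than DFT at far lower cost. For nuclei they omit, she can run DFT in COSMO alone, with a dielectric constant of 78.4. Atom type is a poor guide, so she should score every nucleus, dividing the gap between state means by the pooled standard deviation. Few will exceed the required 3.29.

Because labs differ in their results on water shells, she should choose several residues before any DFT and calculate identical snapshots in COSMO with and without waters within 4 Å. If neither version separates the forms, she needs other residues. She should keep waters where useful separation holds or improves, and screen without them if it consistently drops.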